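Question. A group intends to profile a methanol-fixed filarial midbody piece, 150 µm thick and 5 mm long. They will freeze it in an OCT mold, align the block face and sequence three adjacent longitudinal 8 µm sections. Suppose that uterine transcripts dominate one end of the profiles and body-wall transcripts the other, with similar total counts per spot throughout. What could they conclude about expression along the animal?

Model answer. Uneven capture is an unpromising explanation, since total counts are similar at both ends.

The difficulty is that distance along a slice is being equated with distance along a narrow, layered object. If that object sits obliquely in its mount, moving along the slice also means moving through its layers. Truing the mount's surface does nothing to prevent this.

Here a tilt of just 1° changes depth by about 87 µm, more than the worm's radius. One end could sample the uterus while the other grazes body wall, producing a gradient where none exists. Adjacent sections share the tilt, so their agreement cannot establish regional expression.

They should repeat with pieces re-embedded on OCT already flattened by the blade, without presuming that the mold held them level. After cutting the bed, they lock the head and mark the chuck. Each cold piece is cleared of old OCT, laid in contact throughout, covered with chilled OCT and promptly frozen. With the head retracted, the chuck goes back to its mark and equilibrates. Both ends should then emerge within a few sections. A real gradient should remain when matching depths and tissues are compared across the series.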